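It is tempting to read an extended shape in ion mobility spectrometry as the protein's own preference. But a floppy chain held compact by its oppositely charged ends opens up as you add buffer, because the dissolved ions screen that attraction. Each ion does very little. There are simply enough of them to change what you came to measure.

Now try a prediction.

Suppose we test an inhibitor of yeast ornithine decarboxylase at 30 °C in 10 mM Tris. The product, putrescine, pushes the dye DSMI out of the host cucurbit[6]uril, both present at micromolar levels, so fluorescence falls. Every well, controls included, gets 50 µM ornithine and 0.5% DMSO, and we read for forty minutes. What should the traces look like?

Again we have a supporting ingredient that hugely outnumbers the working molecules, and at such odds even a feeble interaction can take over. Here it is the solvent, since 0.5% DMSO is 70 mM. The association it disturbs is between dye and host, although by competition this time: DMSO itself binds cucurbit[6]uril.

So expect dim, nearly flat traces, with or without inhibitor. You might blame dead yeast enzyme, or dismiss a good compound.

About 0.056% DMSO halves this reporter's signal, and 0.5% leaves roughly a tenth. Matching the controls only makes them equally dim. Keep DMSO at or below about 0.005% when you read, preferably by dissolving the inhibitor in water. Failing that, run the reaction without reporter and dilute timed aliquots a hundredfold into it. That leaves at most 0.5 µM putrescine, so first check with standards that you can detect so little.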